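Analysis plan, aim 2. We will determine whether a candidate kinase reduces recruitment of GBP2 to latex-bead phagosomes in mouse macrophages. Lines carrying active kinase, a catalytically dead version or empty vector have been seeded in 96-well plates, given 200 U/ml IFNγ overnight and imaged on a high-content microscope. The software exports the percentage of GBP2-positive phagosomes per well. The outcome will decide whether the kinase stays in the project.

These percentages arise in two stages: IFNγ sets the supply of GBP2, and software labels each phagosome against a cutoff. Abundant GBP2 may overwhelm the kinase, and a much dimmer phagosome can still clear the cutoff. The existing plates therefore cannot exclude inhibition.

We will first expose control cells to 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours, measuring GBP2 abundance and recruitment. The informative window is unknown for this system. All three lines will then be compared at the lowest reliably measurable dose, another on the rising curve, and 200 U/ml, with GBP2 expression checked for similarity.

The primary endpoint will be background-subtracted intensity around beads located in brightfield, at fixed, unsaturated exposure. For each dose and experiment, reduction will equal 1 − (mean active intensity / mean control intensity), with confidence intervals across experiments. Distributions will accompany percentages.

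An activity-dependent reduction that fades with increasing IFNγ will support masking. We will drop the kinase only if intensities exclude a meaningful reduction throughout the responsive range.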